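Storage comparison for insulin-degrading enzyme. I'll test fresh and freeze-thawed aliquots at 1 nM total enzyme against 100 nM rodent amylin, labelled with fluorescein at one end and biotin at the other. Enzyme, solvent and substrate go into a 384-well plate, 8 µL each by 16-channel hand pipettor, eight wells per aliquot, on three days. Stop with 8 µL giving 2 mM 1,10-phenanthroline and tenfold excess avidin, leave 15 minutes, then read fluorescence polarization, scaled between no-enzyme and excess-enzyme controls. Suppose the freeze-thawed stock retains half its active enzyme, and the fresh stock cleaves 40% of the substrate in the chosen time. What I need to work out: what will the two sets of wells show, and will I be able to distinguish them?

Intact substrate links fluorescein to avidin and gives high polarization, while cleavage releases a small fluorescent fragment with low polarization. At 100 nM, the substrate is probably below its Km, so cleavage should be approximately first order. If fresh enzyme leaves 60% intact, half as much active enzyme leaves the square root of 0.60, or 77%, giving about 23% cleavage. Even saturated enzyme would give a similar figure of 20%.

Loss of material to surfaces or aggregation deserves consideration at these concentrations. Rodent amylin contains prolines that strongly suppress fibril formation, so aggregation is unlikely. Some dilute enzyme or peptide may stick to tips and wells, which carrier protein limits, but both aliquots meet the same surfaces and the 40% cleavage already includes that loss. Erasing the difference would require a nearly twofold difference in recovery.

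The stop reagents could also affect the reading. Phenanthroline chelates the catalytic zinc and should halt cleavage at 2 mM, while absorbing negligibly at fluorescein's wavelengths. Avidin can quench nearby fluorescein, which would weight the signal towards cleaved product, but the labels are at opposite ends of a 37-residue peptide. Even 20% quenching would raise both apparent cleavage values by only four or five points and preserve the gap.

The remaining question is pipetting scatter. Errors of roughly 3 to 5% per 8 µL addition should move cleavage by two or three points, and polarization, being a ratio, is fairly insensitive to final volume. Allowing roughly five points per well with reader noise, the difference between two eight-well means has a standard error near 2.5 points.

Fresh wells should therefore show about 40% cleavage and freeze-thawed wells about 23%, with the latter having higher polarization, closer to the no-enzyme control. The gap of about 17% of the assay window should be clearly distinguishable on each day, even if occasional individual wells overlap.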